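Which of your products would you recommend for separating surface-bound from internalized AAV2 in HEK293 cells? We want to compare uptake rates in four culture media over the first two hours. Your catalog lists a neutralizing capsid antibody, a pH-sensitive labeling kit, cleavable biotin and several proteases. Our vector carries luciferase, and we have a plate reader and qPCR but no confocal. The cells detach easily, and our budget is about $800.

I'd choose trypsin with a qPCR readout. It strips surface AAV2, detachment does no harm, and it should fit comfortably within $800.

1. Bind about 10,000 genomes per cell for an hour at 4°C in one common medium, then wash gently. Poly-D-lysine coating helps retain cells.
2. Add the four prewarmed media and sample triplicates at 0, 15, 30, 60 and 120 minutes.
3. Collect all cells, rinse away serum, trypsinize (0.05%, 5 to 10 minutes, 37°C) and wash three times by cold centrifugation.
4. Quantify luciferase DNA against a single-copy host gene.

Pilot the stripping first: cells kept cold should lose at least 90% of their unstripped signal. If they don't, try 0.25% trypsin.

Choose the neutralizing antibody instead if productive entry matters most, reading luciferase at 24 to 48 hours. Escape timing depends partly on the antibody and may lag behind uptake, so run a pilot time course and use it only for relative comparisons between media.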